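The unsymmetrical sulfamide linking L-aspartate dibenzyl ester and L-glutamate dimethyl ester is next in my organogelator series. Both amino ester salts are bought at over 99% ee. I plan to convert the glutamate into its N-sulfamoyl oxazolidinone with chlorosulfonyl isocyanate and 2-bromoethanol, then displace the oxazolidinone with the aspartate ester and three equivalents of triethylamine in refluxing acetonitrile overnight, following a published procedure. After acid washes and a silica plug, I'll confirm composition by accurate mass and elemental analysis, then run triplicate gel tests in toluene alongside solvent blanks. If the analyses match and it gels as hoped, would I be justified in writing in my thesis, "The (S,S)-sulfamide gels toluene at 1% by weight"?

The sentence claims both that the material gels toluene and that it is the (S,S) compound. Triplicate tests with solvent blanks are reasonable support for the first, so the weight falls on what is in the vial.

Chlorosulfonyl isocyanate and bromoethanol build the activating group without breaking a bond at either stereocentre. The displaced oxazolidinone and triethylammonium salts could affect gelation, but aqueous washes and silica should remove them, and substantial residues would disturb the elemental analysis. Ester hydrolysis, or cyclisation with loss of an alcohol, would change the formula, so matching analyses argue against either as a major product.

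Triethylamine is there to free the amine and promote displacement, but it can also remove an alpha proton. Only one equivalent is consumed by the aspartate salt, leaving excess base overnight at about 82 °C in a polar solvent. Both stereocentres sit beside an ester and, in the product, an electron-withdrawing sulfamide nitrogen, and aspartate esters are particularly prone to racemisation. Deprotonation at nitrogen may give some protection, but triethylamine cannot be assumed to make that complete. Epimerisation is therefore a real risk, of unknown extent. The purchased 99% ee describes the materials before this exposure, and a published procedure does not establish retention for this pair.

Would the planned checks notice? Inversion at either centre gives a diastereomer with the same accurate mass and elemental composition, which would probably pass through a silica plug with the product. Gelation is no proof either, since it depends on packing, and a diastereomeric mixture may gel when the pure compound crystallises, or the reverse. Triplicates would simply reproduce the behaviour of that mixture.

The sentence is not yet justified on those results. Measure the diastereomer ratio of the actual gel batch by HPLC or NMR, using a sample made from D-aspartate to show that the isomers resolve. If it is essentially one diastereomer, appreciable double inversion is implausible and you can write the sentence. Otherwise, purify the (S,S) isomer and repeat the gel tests.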